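Dear student,

How much would you stake on a marker that stays quiet? People seeking drugs against Theileria, a parasite of white blood cells, often watch for the host cells to stop multiplying. Some compounds cut parasite numbers without that happening, perhaps because enough parasites remain to sustain growth, and those compounds get discarded.

Worm geneticists face something similar. They judge the regulator DAF-16 by two genes that it usually turns on. In one sensory mutant it is needed for long life, yet neither gene rises, for reasons still unknown. Both fields ask a real effect to announce itself in one prescribed way. That brings me to your project.

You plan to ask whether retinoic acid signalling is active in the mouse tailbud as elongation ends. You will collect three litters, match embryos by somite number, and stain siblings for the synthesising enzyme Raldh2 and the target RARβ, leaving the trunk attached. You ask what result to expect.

Your prescribed announcement is RARβ, and like host arrest or those two worm genes, it could be absent with the activity present. You would then wrongly declare the tissue inactive. But the comparison cannot tell us that activity exists. The mouse tailbud expresses Raldh2 yet appears not to make retinoic acid. I therefore expect Raldh2 with little RARβ, and your negative may be true, although this design cannot establish it.

The late chick tailbud gives that same picture while actively signalling. There the right probe is Crabp2, whose DR1/DR2 response elements may explain why it succeeds where the DR5-driven RARβ fails. Add Crabp2, without assuming that it transfers, and don't let trunk staining vouch for either probe. Culture mouse tailbuds for 24 hours with vehicle, RAR and RXR antagonists, or retinoic acid, borrowing the chick doses of 5 µM and 100 nM respectively. Induction would show only that a gene can respond. Accept staining as evidence of normal signalling only if blockade reduces it in the tailbud itself.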